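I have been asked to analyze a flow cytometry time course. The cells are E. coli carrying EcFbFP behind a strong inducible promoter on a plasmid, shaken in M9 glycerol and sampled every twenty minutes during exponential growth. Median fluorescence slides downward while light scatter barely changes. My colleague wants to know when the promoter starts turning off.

What catches my eye is EcFbFP, heavily expressed on minimal glycerol. Its signal can fade under a steady promoter, partly through degradation and possibly through flavin shortage. That happens inside cells, so a cytometer would see it too. Before naming a shutoff time, I will put iLOV, the safer flavin reporter, and YFP behind that promoter in the same vector and host, then repeat the aerated time course, subtracting nonexpressing cells. If YFP also falls, I can blame the promoter. If both hold level, there is no shutoff to date.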